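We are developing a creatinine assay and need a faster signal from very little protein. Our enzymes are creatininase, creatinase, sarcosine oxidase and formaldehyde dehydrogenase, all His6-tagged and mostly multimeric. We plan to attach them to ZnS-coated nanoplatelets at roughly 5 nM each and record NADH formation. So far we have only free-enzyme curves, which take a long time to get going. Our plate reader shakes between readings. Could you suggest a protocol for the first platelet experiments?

Pay most attention to how the enzymes reach the platelets. It is tempting to pool them and add platelets last, but these proteins cross-link the particles almost on contact, probably locking in their neighbors. Loading in reaction order tends to be fastest, pooling comes next, and loading backward is slowest. That ranking rests on limited evidence, with mixed experience elsewhere, so verify it with your enzymes.

Begin with platelets in buffer. Add creatininase, mix gently, and wait 10 minutes. Do the same with creatinase, then sarcosine oxidase, then formaldehyde dehydrogenase.

Alongside, build a version in which a quarter of the platelets precedes each enzyme, with 10 minutes between all additions. Supplying fresh surface gives an extra gain on quantum dots, but remains unproven on platelets.

Include a pooled preparation and one without particles, matching all enzyme concentrations. After an equal final incubation, add creatinine and NAD+. Turn off the shaking, which erodes the benefit. Run triplicates and carry the quickest version forward.

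Next, hold the enzymes constant and vary the platelets on both sides of about 1 nM. Larger clusters help, but too much material may precipitate. Measure kinetic constants for each bound enzyme and use them in a simulation to refine your equal ratios.

To check for channeling, extend the straight portion of each curve back to the time axis. Compare that lag with the unchanneled prediction, τ = Σ Km,j/(Vj − v0), where v0 is creatininase's rate and Km,j and Vj are the later enzymes' Michaelis constants and maximum rates. The formula requires every Vj to exceed v0. Channeling should shorten the lag and resist a free enzyme that diverts an intermediate. Enzymes loaded on separate platelets and combined at the last moment should be slower.

The advantage is greatest early and with dilute enzymes. Should a weakly driven step stall because its substrate stays far below Km, divide the cascade there and supply the purified, concentrated intermediate to separate clusters.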